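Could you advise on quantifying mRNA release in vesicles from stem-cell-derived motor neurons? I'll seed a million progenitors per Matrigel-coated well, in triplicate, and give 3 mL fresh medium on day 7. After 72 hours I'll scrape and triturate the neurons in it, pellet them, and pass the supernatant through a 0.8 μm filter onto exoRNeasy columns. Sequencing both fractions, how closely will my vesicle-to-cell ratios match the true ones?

At face value, the pellet contains cellular RNA and the filtered supernatant contains released vesicles, so their ratio should tell you which mRNAs are preferentially exported.

The difficulty is that you scrape and triturate the neurons in the very medium you want to analyse. This tears neurites and ruptures some cell bodies. Endoplasmic reticulum and plasma membrane reseal into small particles carrying ribosomes and mRNA. Many will stay suspended during a cell-pelleting spin and pass a 0.8 μm filter, and exoRNeasy captures membrane particles regardless of their origin.

Would there be enough to matter? As a rough estimate, a million cells contain several micrograms of RNA, while their secreted vesicles might yield nanograms to tens of nanograms. Recovering just 0.1–1% of cellular RNA as debris could therefore rival or exceed the real signal, and scraping neurons can easily release that much. The contamination will also be uneven, favouring ER-associated and neurite transcripts, so it can resemble selective packaging. All three replicates will share this bias.

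Instead, draw the medium gently off the undisturbed cells, clear it at about 300 × g and then 2,000 × g, and filter it. Lyse the neurons separately in the well, and check a parallel vesicle preparation for calnexin.

With the harvest as written, your ratios will not reliably match the true ones: they will overstate release and distort which transcripts appear enriched.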